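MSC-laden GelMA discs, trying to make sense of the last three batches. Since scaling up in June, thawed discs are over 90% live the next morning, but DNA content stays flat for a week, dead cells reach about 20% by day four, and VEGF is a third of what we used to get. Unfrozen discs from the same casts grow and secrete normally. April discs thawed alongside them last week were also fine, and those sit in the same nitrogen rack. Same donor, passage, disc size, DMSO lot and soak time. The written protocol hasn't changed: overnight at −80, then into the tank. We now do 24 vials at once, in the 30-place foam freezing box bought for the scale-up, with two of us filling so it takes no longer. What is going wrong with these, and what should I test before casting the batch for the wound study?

My best bet is that the new box has changed the cooling rate. Even boxes sold as 1 °C per minute can cool very differently, depending on insulation, load and starting temperature. Your controls largely clear the casting, storage and thawing, and freezing injury can cause reduced secretion, arrest and delayed death that next-morning staining misses.

In order, I would check these:

1. The box may cool at the wrong rate as loaded. Confirm that it is designed for controlled freezing, fill the six empty places with vials of freezing medium, and start with the box and any core at room temperature, unless specified otherwise. Leave space around it.
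2. The larger batch may warm during transfer to nitrogen. Move the vials buried in dry ice.

Log dummy vials of freezing medium in both containers with a thermocouple in central and edge positions, loaded as you have been, over about four runs. Look for about 1 °C per minute, or 30 minutes from −10 to −40 °C. If cooling is too fast, add insulation or thermal mass and measure again.

Then split one small cast between the old container, the new box with 24 vials and the new box full, keeping unfrozen controls and transferring all frozen vials on dry ice. Compare day-four death, DNA on days one and seven, and VEGF per unit DNA. If every group recovers, suspect the transfer. Write the successful container, load, starting temperature and freezer position into the protocol.

If only the old container works, or time is short, use several of that type at the April load. Keep the three affected batches out of the wound study.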